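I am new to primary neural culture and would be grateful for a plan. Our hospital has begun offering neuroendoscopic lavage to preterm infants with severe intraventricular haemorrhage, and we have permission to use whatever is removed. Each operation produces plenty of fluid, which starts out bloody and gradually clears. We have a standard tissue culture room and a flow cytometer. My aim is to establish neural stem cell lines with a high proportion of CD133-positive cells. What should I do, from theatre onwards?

Your most important decision is made in theatre: build each line from the very first bloody CSF, and exclude all irrigation fluid from it. The later fluid looks cleaner and is far more plentiful, but choosing it will cost you over half of your CD133-positive proportion at passage 3. Mixing it in would probably cost you purity as well.

**In theatre,** have a 50 mL syringe fitted to the outflow channel while the Ringer's solution is still off. The surgeon should withdraw CSF using as little suction as possible. Seal the syringe and write on it that it preceded irrigation. Reserve lavage only as an independent backup culture.

**On the same day,** move quickly, because transport conditions have not been worked out. Centrifuge the sample (370 × g, 10 minutes) and skip red-cell removal. Suspend the cells in DMEM/F12 to which you have added N2, B27, nonessential amino acids, antibiotics, heparin to 2 µg/mL, LIF to 10 ng/mL, and both EGF and FGF2 to 20 ng/mL. Use dishes coated with Matrigel or poly-L-ornithine/laminin, and compare starting densities within your first donors.

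**During expansion,** make the first medium change at 24–48 hours, when small clusters should show through the red cells. From the first passage onwards, plate 12,000 cells/cm² and allow about four days per doubling.

**At passage 3,** anticipate a CD133-positive share in the region of 60%, with a broad spread, and no CD45. SOX2, nestin and NKX2.1 should predominate, and PAX6 should be scarce. CD34 does not by itself mean blood contamination. Further passaging is unlikely to enrich CD133, so turn to magnetic sorting if you need more.

This guidance has had little independent testing, and you should not assume that it extends to term babies or non-haemorrhagic CSF. Your backups provide a local check, since you can measure each beside the same infant's main line at a matching passage.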